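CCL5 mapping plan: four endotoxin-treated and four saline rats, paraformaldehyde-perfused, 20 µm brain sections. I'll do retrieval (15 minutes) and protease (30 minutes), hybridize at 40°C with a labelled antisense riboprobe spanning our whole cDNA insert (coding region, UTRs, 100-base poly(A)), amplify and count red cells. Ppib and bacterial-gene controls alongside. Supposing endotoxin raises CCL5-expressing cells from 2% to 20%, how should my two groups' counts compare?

The expected tenfold difference depends on a red cell being one that contains CCL5 RNA. An antisense transcript of the whole insert, however, copies the 100-base poly(A) into 100 bases of poly(U). That stretch can pair with the tail of almost any messenger RNA, making the probe a general detector of polyadenylated RNA as well.

The competing target is large. A cell contains roughly 100,000 or more messenger RNAs, against perhaps tens to hundreds of CCL5 copies when induced. Although A–U pairs are relatively weak, a run this long should hybridize at 40°C in ordinary high-salt buffer. Formamide and stringent washes may reduce binding, but even 1% occupancy of the tails would rival or exceed the specific signal, and amplification boosts both. RNase treatment would not reliably help, because the paired stretch is protected.

This background is present in both groups, but it does not cancel in a count. A cell that is already red cannot be counted again when it starts expressing CCL5. The controls would also look reassuring: Ppib shows that RNA is preserved and accessible, while a bacterial-gene probe lacking the poly(U) stretch stays blank. Neither tests the troublesome sequence.

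Most cells are therefore likely to stain in both saline and endotoxin sections, giving similarly high counts and a ratio near one instead of 2% versus 20%. Some induced cells may be darker, but the counts will not measure CCL5 expression. The template should be remade without the poly(A), by subcloning or amplifying a CCL5-specific region, or replaced with a validated oligonucleotide probe set. Running the old and new probes on adjacent saline sections should show the widespread staining disappear.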